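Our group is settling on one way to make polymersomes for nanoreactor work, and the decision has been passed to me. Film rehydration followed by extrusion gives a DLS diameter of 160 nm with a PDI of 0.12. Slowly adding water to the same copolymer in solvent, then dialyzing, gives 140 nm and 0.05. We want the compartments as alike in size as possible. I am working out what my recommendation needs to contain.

Base the choice on electron micrographs and a radius distribution from small-angle X-ray scattering. That is what I will propose, because 0.05 does not establish that water addition wins. That route might leave small micelles that hardly scatter light, while a few clumps might inflate the extruded sample's PDI. I cannot trust either the order or √PDI as a spread.

I need TEM of both preparations to catch mixed shapes, which X-rays may also overlook. For a mid-membrane radius R around 70 nm, the scattering data, collected at about 1% w/w, should start below π/R ≈ 0.045 nm⁻¹.

Provided the vesicles are single-walled and unaggregated, I will fit them with one Gaussian for radius and another for membrane thickness. The corona chain's radius of gyration stays fixed at √(contour length × Kuhn length/6). I must include instrumental blurring, since it fills in minima just as size variation does.

Among preparations containing only vesicles, the smaller ratio of radius standard deviation to mean wins. Until I have that ratio, both routes stay in contention.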